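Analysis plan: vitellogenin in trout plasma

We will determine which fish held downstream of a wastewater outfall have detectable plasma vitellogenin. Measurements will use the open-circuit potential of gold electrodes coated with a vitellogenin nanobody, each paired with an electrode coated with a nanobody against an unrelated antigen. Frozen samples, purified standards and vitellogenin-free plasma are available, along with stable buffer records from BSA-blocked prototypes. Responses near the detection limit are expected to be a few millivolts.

The customary analysis accepts a BSA-blocked control once its blanks are stable and subtracts it from the sensor. However, proteins can raise that control's potential without remaining on it, so neither buffer records nor retained-mass measurements expose the error. Subtraction then overstates a negative binding shift or masks a positive one. Our main safeguard is the conditioning in step 2.

1. Nanobodies will be coupled in buffer containing 0.1% BSA, followed by rinses in that buffer and 1× PBS.
2. **All sensing and control electrodes will be held overnight at 4 °C in 10 nM lysozyme in 1× PBS.**
3. After a 1× PBS rinse, they will spend 15 minutes in blank sample buffer at room temperature. They will then be rinsed with 0.001× PBS, in which baselines will be recorded.
4. Each sample will be applied for 15 minutes at physiological ionic strength, with the same rinse and readout.
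5. Before any study plasma is used, spare conditioned and unconditioned controls will receive the entire standard series and vitellogenin-free plasma. Acceptance requires conditioned controls to remain within blank variability. Conditioning may be omitted if untreated controls also pass.
6. Conditioned sensors will be tested with standards to confirm binding, and with unrelated proteins, because two nanobody surfaces can move in opposite directions.
7. Each electrode's change from baseline will be plotted before subtraction. The concentration trend must originate at the sensor.
8. A fish will be scored positive when its response lies more than three standard deviations beyond the mean of protein-exposed controls, in the direction of binding.

This treatment rests on limited evidence, and its mechanism is unknown. Plasma may still occasionally move a conditioned control, so such readings will be flagged. Lysozyme is positively charged and may associate with acidic proteins. Should it interfere, we will screen other dilute protein blockers for one that steadies the control and preserves the vitellogenin response.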